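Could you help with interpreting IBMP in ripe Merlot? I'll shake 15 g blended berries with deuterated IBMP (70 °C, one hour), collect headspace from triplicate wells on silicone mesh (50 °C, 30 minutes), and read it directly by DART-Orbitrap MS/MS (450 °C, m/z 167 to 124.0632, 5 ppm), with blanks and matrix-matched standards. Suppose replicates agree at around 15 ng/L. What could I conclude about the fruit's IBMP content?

Deuterated IBMP equilibrated with the homogenate should track the native compound through partitioning, mesh uptake and ionisation, so those losses largely cancel. What would not cancel is a compound that adds to the native transition and is more abundant in the sample than in the calibration matrix. Without chromatography, that deserves consideration.

Heating could conceivably create such a compound, but it would have to be volatile, pass precursor selection at m/z 167 and yield a fragment within 5 ppm of 124.0632, consistent with C6H8N2O. To change the interpretation, it would need to contribute several ng/L of apparent IBMP. An hour at 70 °C in wet, acidic pulp is mild for Maillard pyrazine formation, which mainly gives alkylpyrazines without a methoxy group anyway. Common oxygenated grape volatiles of the same nominal mass cannot give that nitrogen-containing fragment. A substantial heating artefact is therefore unlikely.

The natural isomer sec-butyl methoxypyrazine shares the precursor mass and could contribute some signal. However, it is usually much less abundant than IBMP in Merlot, and its branching favours ethyl loss over the monitored propyl loss, so its contribution should be small.

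With clean blanks and a result inside the calibrated range, the reasonable conclusion is that the homogenate contains about 15 ng/L IBMP, or roughly 14 ng/kg of fruit. That is plausible, though toward the high side for ripe Merlot, and enough to make green pepper character possible in the wine, depending on extraction.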